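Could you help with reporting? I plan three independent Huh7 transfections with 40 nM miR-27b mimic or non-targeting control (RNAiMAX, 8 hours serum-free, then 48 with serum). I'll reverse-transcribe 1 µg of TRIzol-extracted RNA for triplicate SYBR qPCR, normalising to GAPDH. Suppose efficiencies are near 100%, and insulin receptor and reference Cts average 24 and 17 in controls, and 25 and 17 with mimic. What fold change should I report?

Report a fold change of 0.5, meaning that insulin receptor mRNA is about 50% lower with the miR-27b mimic than with the non-targeting control.

In the controls, ΔCt is 24 − 17 = 7, and with the mimic it is 25 − 17 = 8. The ΔΔCt is therefore 1. With efficiencies near 100%, each cycle represents a doubling, so relative expression is 2^(−1) = 0.5.

Since a microRNA can affect many transcripts, it is natural to wonder whether the mimic also changes GAPDH and so distorts the ratio. Your numbers answer that. You reverse-transcribe the same 1 µg of RNA in both conditions, and GAPDH comes up at cycle 17 in both. For GAPDH to be creating this result, it would have to double, and that doubling would have to be hidden by a matching loss of input or reverse transcription yield in the mimic samples across independent transfections. That is implausible. The whole shift lies in the insulin receptor Ct, and normalising to RNA input alone gives the same answer.

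For the statistics, average the technical triplicates first and calculate one ΔCt per condition for each transfection, giving n = 3. Compare the ΔCt values, using a paired t-test if mimic and control were run side by side in each experiment. Calculate the mean ΔΔCt and its 95% confidence interval, convert these to fold changes, and plot the three individual results.

You could write: "Transfection of Huh7 cells with 40 nM miR-27b mimic reduced insulin receptor mRNA to 0.50 times the level in non-targeting controls at 56 hours after the start of transfection (normalised to GAPDH; three independent transfections). Mean GAPDH Ct was 17 in both conditions." Add your confidence interval and P value alongside the fold change.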